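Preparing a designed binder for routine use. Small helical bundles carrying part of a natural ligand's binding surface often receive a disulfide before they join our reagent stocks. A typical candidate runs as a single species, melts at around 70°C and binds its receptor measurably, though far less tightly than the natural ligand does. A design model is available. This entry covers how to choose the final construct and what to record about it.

The telling detail is that the protein is well folded but binds poorly. Missing contacts may explain that, but so may misaligned helices. In a simple model, apparent KD = intrinsic KD / f, where f is the binding-competent fraction. Neither a melt nor a sizing column measures f.

1. Establish a benchmark. In the natural ligand, mutate the receptor contacts that the graft lacks, and measure binding. A candidate already at this affinity probably has less to gain.

2. Scan the entire bundle for interhelical pairs with Cβ atoms about 3.5–4.5 Å apart and a modeled χ3 near ±90°, which suit a disulfide. Leave contact residues and motif-shaping residues intact.

3. Build variants at three locations: the far ends of the helices entering and leaving the motif, the graft junctions, and between the motif and the remaining helix. Do not drop the first because it involves only scaffold. Restraining rigid helices there can strengthen binding more than tenfold and outdo both closer bonds.

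4. Measure every variant with the parent, including any intended purely for storage, because an inherited KD may be badly wrong. Survey 5 nM to 50 µM, then center a twofold series on each protein's own estimate. Extend dissociation times so that slow off-rates can be fitted.

5. Reject disulfide-linked dimers, which can bind through avidity, and choose among the rest by KD and off-rate. Melting temperature does not certify geometry. A large improvement in a clean monomer is believable.

6. Record the result against the benchmark and, if possible, solve the complex structure. The explanation above is inferred and its evidence is narrow, so only your own comparison shows whether the remote site helps.

7. If the binder will serve as an immunogen, test that separately. Accurate mimics can elicit less inhibitory antibodies than the natural domain, so favor a complete, known neutralizing epitope.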